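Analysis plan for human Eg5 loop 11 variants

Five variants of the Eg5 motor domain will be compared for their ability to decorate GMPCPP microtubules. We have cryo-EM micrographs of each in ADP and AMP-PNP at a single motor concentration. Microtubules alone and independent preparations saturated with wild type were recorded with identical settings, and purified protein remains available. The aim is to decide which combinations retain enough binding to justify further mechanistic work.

A quick screen on 80 Å layer line strength could eliminate variants that bind fully but flexibly. Axial motion of around 15 Å RMS is expected to remove about three quarters of the intensity, as would losing half the motors. Normalization to the 40 Å line leaves this ambiguity intact, so coverage and order will be assessed separately.

1. **Inspection.** Samples and both controls will be processed identically. We will note ragged coats as possible disorder, exclude damaged microtubules and report the fraction excluded.

2. **Averaging.** The remaining segments will be aligned and summed in real space, whatever their apparent decoration. Sums matched for protofilament number and defocus will be averaged along the filament and scaled to the tubulin wall.

3. **Primary outcome.** Outer density, M, will be integrated across a band broad enough to contain displaced heads. Coverage will be C = (M − M_bare)/(M_saturated − M_bare). Neither peak height nor periodic contrast will be used, since mobility suppresses both.

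4. **Threshold.** Variation in C among the saturated preparations will define the cutoff. Intervals will come from bootstrapping whole micrographs.

5. **Order.** Power spectra will be summed independently, and each 80 Å line will be compared with the controls.

6. **Decision.** Samples with strong density will pass, labeled ordered if the line is strong and disordered if it is weak. Only those with low density will be considered for removal. Disordered samples will be flagged as unlikely to reach high resolution.

7. **Confirmation.** Discordant results and uncertain rejections will undergo co-sedimentation in the corresponding nucleotide and buffer, with and without microtubules. ADP samples will not be presumed sparse, because mutations can uncouple affinity from nucleotide state.

How often disorder hides good binding is unknown, and both C and its threshold are provisional. We will validate them against our controls and the co-sedimentation results, bearing in mind that highly mobile heads may go undetected even in real space.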